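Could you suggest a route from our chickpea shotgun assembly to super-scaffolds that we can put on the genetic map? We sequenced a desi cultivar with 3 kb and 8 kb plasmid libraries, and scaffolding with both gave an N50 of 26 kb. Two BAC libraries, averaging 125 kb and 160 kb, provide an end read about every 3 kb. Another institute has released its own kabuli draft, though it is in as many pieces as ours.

Use the kabuli draft before either BAC library. Your BAC pairs connect scaffolds five or six places apart, so the intervening ones form rival chains across the same region. That region is then counted repeatedly, inflating the assembly despite your dense ends. The draft can supply the missing neighbor links because it mostly breaks in different places.

1. Check its collinearity against genetic maps. If it is rearranged, sequence 40 kb fosmid ends to replace steps 2 and 3.
2. Align the assemblies, choosing an identity threshold from their single-copy divergence. Chain good hits into unique anchors by dynamic programming.
3. Connect desi scaffolds anchored consecutively on one kabuli scaffold, with at least two pieces of evidence per join. Transfer only order, orientation and approximate gaps, so that sequence differences stay real.
4. Add the 125 kb pairs, then the 160 kb pairs, then the map.

Experience with this approach is narrow, so check your result. Plot genetic against physical positions, and compare total span with a genome size estimated from your original scaffolds plus unassembled reads.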